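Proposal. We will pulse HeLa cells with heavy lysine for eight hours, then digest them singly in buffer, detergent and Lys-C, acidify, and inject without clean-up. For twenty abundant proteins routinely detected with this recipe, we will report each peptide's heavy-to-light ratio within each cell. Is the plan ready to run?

Review. This digest leaves reactive side chains unprotected, and molecules that change form can drop out of a search. In single-cell digests, cysteine peptides can vanish, probably through disulfides or oxidation. Adding dithiothreitol to the mix and then acidifying, without alkylation, can recover them, although results vary between labs and anyone seeking more coverage should test it side by side.

To bias your answer, however, the loss would have to remove your targets or treat the two halves of a ratio differently. Your targets are already detectable. The heavy and light versions of each peptide share a well and the same chemistry, so any fraction lost during preparation cancels. Some cysteine peptides may well be absent, but the ratios you measure will stand. Run the plan with the mix as written.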